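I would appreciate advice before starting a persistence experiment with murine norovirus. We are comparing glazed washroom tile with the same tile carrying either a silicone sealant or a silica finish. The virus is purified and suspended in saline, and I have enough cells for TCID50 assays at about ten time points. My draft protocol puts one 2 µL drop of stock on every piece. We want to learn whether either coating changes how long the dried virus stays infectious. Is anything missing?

Putting the same drop on every piece is customary, but it gives unequal inocula per wetted area when the surfaces wet differently. A 2 µL drop covers about 12 mm² at a contact angle of 20° and 2.5 mm² at 100°. Silicone could thus start with a deposit nearly five times denser, which would stay detectable longer for that reason alone.

1. Settle whether spreading counts as part of the coating's effect. If you are simulating splashes, keep your protocol and state the densities. If not, continue below.

2. Clean the tiles and measure the footprints of 2 µL saline drops in calibrated images.

3. Work out density by multiplying titer by volume and dividing by the total area wetted, never the area of the tile.

4. Above all, equalize that density at a level several logs over your detection limit. Your first choice is an identical dose and volume filling an identical marked area, with no retreat or spillage. Your second is a separate dilution for each finish, at target density × footprint / drop volume. For 2 × 10³ TCID50/mm², the footprints above need 2.4 × 10⁴ and 5 × 10³ TCID50 respectively. With that option, list doses and drying times, as neither will match.

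5. Add a tenfold sparser inoculum on every finish to learn how much density matters for your virus.

6. Sample from deposition to loss of detection at unchanging temperature and humidity. Model log titer against log time, allowing curvature and omitting time zero. Give each crossing of one detection limit with its confidence interval.

7. Compare the finishes on a plot of log survival time against log density. A single trend suggests density is responsible, while differences at matched density suggest another coating effect.

8. On untreated tile, see whether halving both dose and area preserves survival time.

That last check matters because applying findings from glass to tile is an extrapolation, and drying speed may explain part of the density effect. Do not extend your results to porous grout, organic soil or tiles that stay wet.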